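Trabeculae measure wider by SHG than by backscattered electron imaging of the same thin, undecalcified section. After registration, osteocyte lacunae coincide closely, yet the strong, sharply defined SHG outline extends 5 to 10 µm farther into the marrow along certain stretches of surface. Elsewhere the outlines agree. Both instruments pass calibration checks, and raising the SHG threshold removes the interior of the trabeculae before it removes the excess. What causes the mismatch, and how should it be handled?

The extra rim is almost certainly osteoid, probably its deep layer. SHG detects ordered collagen whether or not it is mineralized, whereas backscattered electron contrast comes mainly from mineral, leaving osteoid nearly as dark as resin. A 5 to 10 µm seam on only some surfaces fits normal bone formation. Optical blur would give a weak fringe everywhere that disappeared first on thresholding.

Your interior disappears first because, in thin undecalcified sections, deep osteoid tends to outshine mature bone despite having far fewer fibrils. Its collagen molecules appear to be ordered already, and mineral may attenuate the bone's signal, though that is unproven. Don't read brightness as fibril content.

To confirm osteoid, stain with Goldner's trichrome or von Kossa and a counterstain, and check that the seams match. An adjacent section avoids removing any carbon coating, but matches only roughly.

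Treat the two outlines as different measurements, and don't adjust thresholds to make them agree. Use backscatter for mineralized bone and the mineralization front, SHG for total matrix, and state which you report. Conventional histomorphometric trabecular thickness includes osteoid, while the backscatter outline is the better match to micro-CT.

Subtracting the registered mineral mask from the SHG mask also gives you estimates of osteoid area, surface and width, though it may miss disordered superficial osteoid. Fill the lacunae in both first, and ignore slivers narrower than your registration error, which you can judge from the surfaces that agree. On future sections, keep registering on lacunae, set the gain on the osteoid to avoid saturation, and collect SHG first, since the electron beam can damage collagen and resin.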